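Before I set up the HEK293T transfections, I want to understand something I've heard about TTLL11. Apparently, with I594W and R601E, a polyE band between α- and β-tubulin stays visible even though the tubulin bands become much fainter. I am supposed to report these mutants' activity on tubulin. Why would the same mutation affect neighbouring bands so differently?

Normally I would integrate the whole cluster, but that assumes everything in it tracks tubulin modification, and the middle band doesn't. The tubulin part is clear: these mutants modify it poorly because their microtubule binding is poor. The band in between is unidentified. It is probably another protein that TTLL11 can glutamylate without binding microtubules normally.

Whatever it is, adding it in or confusing it with β would inflate my mutant scores. I'll pinpoint both subunits with their respective antibodies and report polyE from those two bands only.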